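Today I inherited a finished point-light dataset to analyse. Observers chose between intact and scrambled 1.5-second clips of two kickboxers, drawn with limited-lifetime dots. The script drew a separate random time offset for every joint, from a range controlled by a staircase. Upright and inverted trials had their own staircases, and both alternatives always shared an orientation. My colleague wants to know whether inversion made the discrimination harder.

Before dividing thresholds, I should ask whether these stimuli could show an inversion cost. The trouble comes when scrambling moves each arm or leg as a unit. The limbs then stay natural, the figure probably still looks human, and thresholds come out about equal in both orientations even though observers see biological motion.

Here every joint had its own offset. Wrists were already out of step with elbows, and ankles with knees, so that problem does not arise. Reusing one set of offsets across limbs would mainly help to match a whole-limb control, which my colleague's question doesn't require.

I'll do the ordinary analysis. For each observer, I'll fit accuracy against scrambling strength separately by orientation, read off the 75 percent correct points, and divide the inverted threshold by the upright one. After inspecting the fits, I'll average the log ratios and convert the mean and its confidence interval back to ratios. Something near two would be unsurprising, and a value reliably above one can be reported as an inversion cost.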